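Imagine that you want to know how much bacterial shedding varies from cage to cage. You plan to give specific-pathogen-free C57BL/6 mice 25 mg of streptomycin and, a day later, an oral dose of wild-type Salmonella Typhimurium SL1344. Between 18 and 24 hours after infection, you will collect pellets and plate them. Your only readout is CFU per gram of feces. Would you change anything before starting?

Some of you will want to swap the antibiotic, so let's recall when that helps. In mice with a resident microbiota, streptomycin can let Salmonella fill the gut while provoking very little early inflammation. This is most striking with SPI-2 mutants, where ampicillin pretreatment gives about a hundred times more fecal lipocalin-2 on day one. Even wild-type bacteria inflame the gut more after ampicillin, although that gap is closing by 24 hours. If you needed prompt colitis and had an ampicillin-resistant strain, you would have good reason to switch.

Now look at what we are measuring. We are counting bacteria, and wild-type Salmonella reaches comparable fecal loads after either drug in this window. A count cannot tell you whether the gut is inflamed, but our question about cages never asks it to.

So weigh each pellet, homogenize it and plate dilutions on selective agar. Calculate CFU per gram, compare the cages, and report the result as shedding. Keep the streptomycin and run the experiment as designed.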